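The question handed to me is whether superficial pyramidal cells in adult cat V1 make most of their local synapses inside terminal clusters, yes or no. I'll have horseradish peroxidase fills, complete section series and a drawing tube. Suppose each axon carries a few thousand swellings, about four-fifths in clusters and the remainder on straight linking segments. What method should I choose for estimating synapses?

The simplest is one synapse per swelling. That trusts external form, and anything else that makes an axon bulge will get counted too. It will happen here: only about 0.55 of linking swellings are synaptic, with the rest containing mitochondria but no vesicles, whereas the cluster fraction is near 1.

Could it flip my answer? The false entries would have to be propping up the winning side, and they sit on the losing one. With four-fifths of swellings in clusters, clusters win even if every linking swelling is a synapse. Each one that isn't just widens their lead.

Plain counting will do, with no calibration or correction. I'll draw each axon, tally swellings inside and outside clusters, and give the yes or no from those tallies.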